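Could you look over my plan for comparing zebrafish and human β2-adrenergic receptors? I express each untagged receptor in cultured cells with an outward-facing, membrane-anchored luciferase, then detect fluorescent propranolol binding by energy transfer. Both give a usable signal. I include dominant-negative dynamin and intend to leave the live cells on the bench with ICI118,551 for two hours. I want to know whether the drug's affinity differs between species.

Your signal arises when luciferase transfers energy to tracer on neighboring receptors, so it depends on both occupancy and how many receptors are at the surface. Blocking endocytosis still allows that number to grow. With β2 receptors at room temperature, low ICI118,551 concentrations lift the signal above tracer alone, possibly by bringing more receptor out. The distorted fit could pass for a species difference.

Move the two-hour incubation onto ice, which restores ordinary displacement. I cannot say whether the fish receptor shares this behavior, so begin with duplicate plates, one cold and one on the bench. Give each tracer-only, tracer-free and saturating-drug controls. Add substrate and read immediately, without washing.

After subtracting the tracer-free ratio, set tracer alone to 100% and examine the lowest doses, keeping every point. A hump confined to the warm plate suggests a cellular response. One on both plates calls for an optical interference check in cells lacking transfected receptor.

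Fit monotonic cold curves, verify that extra incubation leaves each IC50 unchanged, and compare Ki = IC50/(1 + [tracer]/Kd), using each receptor's own Kd measured on ice.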